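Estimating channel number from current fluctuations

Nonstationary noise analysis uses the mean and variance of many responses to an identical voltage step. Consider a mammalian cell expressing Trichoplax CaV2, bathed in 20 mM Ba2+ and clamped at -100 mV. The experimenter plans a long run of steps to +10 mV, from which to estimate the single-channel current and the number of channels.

The sweeps must be equivalent, but this channel's Ba2+ current fades with repetition, distorting both mean and variance. Even 60 s of rest between sweeps fails to stabilize it. Instead, precede every step with 50 ms at -200 mV, passing directly to +10 mV, and begin with 30 s intervals. This prepulse halts the fading. Before pooling sweeps, verify that peak amplitude is constant across the run and that the strong hyperpolarization has not increased leak. Any remaining decline probably has another origin.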